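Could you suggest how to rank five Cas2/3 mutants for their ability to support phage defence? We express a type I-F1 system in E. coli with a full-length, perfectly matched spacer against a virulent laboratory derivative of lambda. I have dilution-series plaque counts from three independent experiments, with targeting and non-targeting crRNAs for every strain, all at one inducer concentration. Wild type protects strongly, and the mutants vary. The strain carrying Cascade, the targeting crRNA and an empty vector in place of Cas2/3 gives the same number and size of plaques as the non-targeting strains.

You can rank them by ordinary efficiency of plating, using the counts you have. Plaques mislead about Cas2/3 when Cascade binding is enough to stop the phage, as can happen with type I-F1 Cascade and M13. Your empty-vector strain has Cascade and the targeting guide yet remains fully sensitive. Protection therefore requires Cas2/3 with this phage, spacer and expression level.

1. Calculate the titre on each strain from dilutions with well-separated plaques. Divide the plaque count by the volume plated in millilitres and by the dilution, expressed as a fraction.

2. Within each experiment, divide the titre on each targeting strain by the titre on its non-targeting partner. This is the efficiency of plating. A value near one means no protection, and smaller values mean stronger defence.

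3. Where no plaques appeared, report an upper limit based on the largest amount of phage plated. Mutants that all fall below detection cannot be ordered among themselves.

4. Take the base-ten logarithm of each efficiency and plot the three independent values with their mean. Average any duplicate plates within an experiment first, since they share a culture.

5. Compare each mutant with wild type and the empty vector. A mutant near wild type retains defence under these conditions, one near the empty vector has no detectable function, and one clearly between them is partly impaired. Treat mutants as tied when their difference is within replicate scatter.

6. Record plaque size alongside the counts, because weak defence can shrink plaques without greatly changing their number. Before attributing a defect to a particular residue's role, check that the mutant protein accumulates normally.

Report the result as a ranking of Cas2/3 function in defence against this phage at your inducer concentration. Your plaque assay answers that question, so there is no need to replace it.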